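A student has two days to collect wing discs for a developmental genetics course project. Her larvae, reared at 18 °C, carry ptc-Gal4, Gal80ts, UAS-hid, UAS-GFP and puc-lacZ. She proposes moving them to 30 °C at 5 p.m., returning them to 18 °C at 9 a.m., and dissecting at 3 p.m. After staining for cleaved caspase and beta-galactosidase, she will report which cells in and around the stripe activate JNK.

Question 1. What will she probably see, and why could it mislead her?

She will probably see labeled survivors among dying cells with little lacZ. Her 16 h pulse plus recovery lets many cells reach late apoptosis, when the reporter is depleted. She could mistake that loss for a failure to activate JNK.

Question 2. What timetable would serve her better?

She should warm the larvae at 7 a.m., cool them at 1 p.m., and dissect at 7 p.m. Fewer cells will die, but both dying and surviving cells should show reporter. The wait matters because lacZ rises hours behind caspase activity, and it will barely have changed at 1 p.m.

Question 3. Since these times are only a rough guide, how should she check and interpret her staining?

She should compare it with discs fixed at 1 p.m. and with identically shifted discs without hid. Caspase without reporter induction calls for more recovery, while heavy death with survivor-only labeling calls for a shorter pulse. She should also score GFP separately, because labeled survivors inside the stripe could be responding to their own Hid.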